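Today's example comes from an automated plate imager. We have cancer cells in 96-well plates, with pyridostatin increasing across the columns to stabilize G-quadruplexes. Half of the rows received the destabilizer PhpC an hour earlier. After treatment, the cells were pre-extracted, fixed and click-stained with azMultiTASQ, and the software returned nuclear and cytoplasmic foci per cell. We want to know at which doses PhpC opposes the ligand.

You will want to look for where the PhpC curve drops below the other one. It may never do so, even if PhpC works. With this staining, PhpC by itself can add foci, perhaps half as many again in the nucleus and several times as many in the cytoplasm. A curve that starts higher can climb less and still finish on top.

So give each curve its own zero-ligand wells. At every dose, divide ligand by vehicle, L/V, and divide the combination by PhpC alone, PL/P. Then take R = (PL/P)/(L/V), separately for each compartment. You are looking for doses where L/V clearly exceeds one and R is below one, most plausibly the lower ones, since PhpC binds weakly. Test log R across independent experiments, because neighboring wells are only technical replicates.

Now, a bigger denominator shrinks any ratio. Check that PL − P is also smaller than L − V, and that the software still resolves crowded spots. The evidence for this behavior is limited, so report your own P/V beside the curves.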